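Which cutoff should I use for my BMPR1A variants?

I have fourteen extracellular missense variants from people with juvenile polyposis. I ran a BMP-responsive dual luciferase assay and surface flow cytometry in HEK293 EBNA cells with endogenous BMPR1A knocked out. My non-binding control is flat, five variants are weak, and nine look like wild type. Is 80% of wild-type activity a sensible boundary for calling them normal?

Best answer: No cutoff will justify a normal call from those cells alone. Production lines can let a defective receptor reach the surface and signal normally, possibly by folding it better than other cells do. Your knockout would not remove that ability, and a non-binding control cannot reveal it because it fails in any host.

1. Retest all nine in an intestinal epithelial line with an intact BMP pathway and in an unrelated non-production line. This matters most. Bring the weak five along to classify them too.
2. Flag changes at cysteines, glycosylation sites and buried residues as possible folding defects.
3. In every host, run wild type, empty vector, benign variants, your non-binder and, if you can get one, a mild folding or glycosylation mutant. If that mutant passes, the host cannot support normal calls.
4. Get a clear wild-type signal first. Titrate DNA below saturation, serum-starve, and include wells without ligand.
5. Divide firefly by Renilla, then compute (variant − empty vector)/(wild type − empty vector) separately for each line. Use the same constructs, reporter and timing throughout, and do flow cytometry in every line.
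6. Place each line's thresholds using its own benign and pathogenic controls. Passing in both new hosts means functionally normal. Failing in both means damaging, regardless of the HEK293 EBNA result. Anything else is host-dependent or indeterminate.
7. Where lines disagree, compare their surface-to-total receptor ratios and glycan maturation, for example by Endo H sensitivity.

The evidence behind this concern is limited. Nobody can tell you how common it is, the folding explanation is untested, and differences between assays may contribute. Running your original cells beside the new ones under matched conditions will show whether the host matters for your panel.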